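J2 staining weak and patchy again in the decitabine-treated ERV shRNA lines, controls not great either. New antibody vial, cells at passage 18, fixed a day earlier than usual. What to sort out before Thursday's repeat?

Check the new J2 vial first, since the controls are poor too. If the trouble predates that vial, fixation and permeabilization become the leading suspects.

1. Run a small test before Thursday. Compare the new vial with old or borrowed J2 at about 2, 5 and 10 µg/mL, checking the stock concentration and reconstitution. Use cells transfected with long poly(I:C), plus a secondary-only control. If only the old vial works, replace the new one. If both fail, check the secondary and processing.

2. Standardize the staining. Use fresh 4% formaldehyde for 15 minutes, 0.2% Triton for 10 minutes and RNase-free BSA for blocking, then primary overnight at 4°C. Keep coverslips fully covered, because drying causes patchiness.

3. Return to your usual harvest day. Decitabine-induced dsRNA builds over several days, so early fixation could weaken the treated samples, though it would not explain poor untreated controls. Use fresh drug daily during dosing.

4. Leave passage number until last. Passage 18 is rarely a problem if growth is normal, but cells must be dividing to incorporate decitabine.

Judge the repeat by the decitabine-treated scrambled line, since the knockdowns may be correctly dim, and include an RNase III control for specificity. If poly(I:C) stains well but that line does not, check ERV and ISG induction by qPCR from a spare well. Postpone if the positive control still fails.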